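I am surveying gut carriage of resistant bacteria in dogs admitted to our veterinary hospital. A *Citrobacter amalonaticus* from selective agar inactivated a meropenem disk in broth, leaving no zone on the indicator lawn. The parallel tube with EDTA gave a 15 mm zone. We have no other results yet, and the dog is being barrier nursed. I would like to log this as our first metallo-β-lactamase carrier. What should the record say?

Write "mCIM/eCIM positive, carbapenemase and enzyme class unconfirmed," and continue barrier nursing. Your tubes held several hundred times the cell density of an MIC test, enough for a weak chromosomal serine β-lactamase to exhaust a disk. EDTA with meropenem may then suppress the cells, imitating inhibition of a metallo-β-lactamase (MBL). Evidence for this is thin and comes from a related species, so test your isolate directly.

First, obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with an MBL gene confirms your reading. Susceptibility with negative PCR suggests a false positive but cannot prove it, because producers of MBLs such as IMP-27 can look much the same.

Next, repeat the inactivation test with imipenem and imipenem-relebactam disks, alongside known serine and MBL controls. A zone restored by relebactam supports a serine enzyme, while the MBL control should stay unchanged. If doubt remains, sequence the genome for carbapenemases the PCR missed.

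Finish the inhibitor testing or sequencing before you record the dog as negative or relax its precautions.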